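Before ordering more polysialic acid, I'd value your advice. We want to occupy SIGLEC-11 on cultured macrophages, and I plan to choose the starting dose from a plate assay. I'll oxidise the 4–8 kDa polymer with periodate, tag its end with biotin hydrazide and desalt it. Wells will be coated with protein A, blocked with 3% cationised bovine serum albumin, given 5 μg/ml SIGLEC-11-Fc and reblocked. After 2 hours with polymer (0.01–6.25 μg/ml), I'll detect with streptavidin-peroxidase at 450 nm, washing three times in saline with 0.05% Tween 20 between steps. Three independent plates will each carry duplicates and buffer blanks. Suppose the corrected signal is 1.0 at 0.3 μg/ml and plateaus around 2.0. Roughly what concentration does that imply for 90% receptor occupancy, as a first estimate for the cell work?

The usual calculation treats your curve as binding to a single class of sites. Half-maximal signal at 0.3 μg/ml would put 90% occupancy at nine times that, or 2.7 μg/ml, roughly 0.45 μM for a 6 kDa chain. That only works if the receptor is what holds the polymer in the well.

This assay format was developed mainly for protein ligands, and it assumes that the blocker is inert towards the ligand. Polysialic acid carries a negative charge on every residue, roughly 13 to 26 per chain here, and cationised albumin is deliberately made positively charged. Blocking twice with it gives you an anion-exchange surface. Multivalent electrostatic binding can readily survive saline washes, and Tween does little to disrupt it. Siglec binding to short glycans is generally weak by comparison, so capture by the blocker could easily account for most or all of your signal.

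The plateau offers no reassurance, because a charged surface also saturates, as can the detection reaction. Buffer blanks contain no biotinylated polymer and so cannot subtract this background. Even competition with unlabelled polysialic acid would look convincing, since it would compete for the charged surface too.

You cannot infer a concentration for 90% occupancy from this curve, which most likely reports binding to cationised albumin, and I would not base an order on 2.7 μg/ml. Run the full titration in wells without SIGLEC-11-Fc and with an irrelevant Fc protein, where I expect much of the signal to persist. Then repeat with ordinary albumin or another non-cationic blocker, keeping those controls. Any receptor-dependent curve that remains will give an apparent affinity to guide a broad titration on the macrophages, where receptor density and competing cell-surface sialic acids will affect the dose needed.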